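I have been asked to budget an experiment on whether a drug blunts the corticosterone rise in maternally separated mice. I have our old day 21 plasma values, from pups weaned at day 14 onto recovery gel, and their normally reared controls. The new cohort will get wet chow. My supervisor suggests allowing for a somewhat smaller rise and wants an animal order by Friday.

My drug needs a rise to blunt, and chow may remove it entirely. Our gel was low in protein and lacked vitamins, so the old signal could partly reflect malnutrition. Chow-fed pups tend to resemble controls in both weight and corticosterone, which makes any discounted estimate unsafe. The evidence is narrow, so I will first budget several litters each of controls, separated pups on chow and separated pups on gel. If chow leaves no gap, we must choose another outcome or test the drug against combined separation and nutritional stress.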